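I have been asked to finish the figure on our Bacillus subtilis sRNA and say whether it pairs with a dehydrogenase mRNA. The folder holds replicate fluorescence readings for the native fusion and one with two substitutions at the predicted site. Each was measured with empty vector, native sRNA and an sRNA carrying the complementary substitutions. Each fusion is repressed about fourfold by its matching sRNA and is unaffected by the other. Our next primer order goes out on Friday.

Do I need anything on that order? I would if the rescue had failed. One stretch of an sRNA can bind two places in a message, so mutating it breaks both contacts while the usual compensation mends only one. The mutant sRNA may then stay inactive, and the native sRNA may keep repressing through the unedited site. In that event I would search the leader and early coding region for further matches and compensate them individually and jointly.

Here, though, editing one site has already reversed the specificity. The mutant sRNA represses its partner as strongly as the native pair works, and the native sRNA has lost its hold on that fusion. There is no missing repression for an unrepaired site to explain.

So the ordinary analysis stands. For each fusion I will divide its own empty-vector fluorescence by its fluorescence with each sRNA, and plot the four ratios with their replicate variation. The legend will say that the sRNA represses by direct pairing at the predicted site. I need no new primers.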